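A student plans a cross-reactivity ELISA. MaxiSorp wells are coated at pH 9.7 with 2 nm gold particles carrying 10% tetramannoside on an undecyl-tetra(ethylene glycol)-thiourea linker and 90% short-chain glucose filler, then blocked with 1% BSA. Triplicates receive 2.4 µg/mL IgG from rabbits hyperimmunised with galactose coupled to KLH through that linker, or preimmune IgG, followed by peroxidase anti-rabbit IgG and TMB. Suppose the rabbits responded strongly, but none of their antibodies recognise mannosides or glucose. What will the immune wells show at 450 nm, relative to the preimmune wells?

A hapten conjugate raises antibodies against its linker as well as its sugar and carrier. These particles lack galactose and KLH, but they carry the same undecyl-tetra(ethylene glycol)-thiourea linker. Could antibodies reach it? They very probably could, because it projects above the short glucose filler in multiple copies. Even if only roughly 1% of the IgG recognised it, that would be 24 ng/mL, which ELISA readily detects. Preimmune IgG controls for general stickiness to gold or plastic, but lacks these induced antibodies, and BSA will not block them.

The immune wells should therefore read clearly above the preimmune wells, falsely suggesting mannoside cross-reactivity. Include sugar-free linker particles, or present the mannoside on an unrelated linker.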